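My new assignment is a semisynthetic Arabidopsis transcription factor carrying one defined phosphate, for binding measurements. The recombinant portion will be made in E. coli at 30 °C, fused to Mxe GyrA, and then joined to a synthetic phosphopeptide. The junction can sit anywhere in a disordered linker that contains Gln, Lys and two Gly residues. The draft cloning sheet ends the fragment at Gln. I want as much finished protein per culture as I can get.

The customary move is to take a top residue from the cleavage tables, but that ranks only one step. My yield is expression multiplied by the fractions surviving to harvest, thiolyzing and ligating. At this temperature a Gln or Lys junction might lose approaching half to hydrolysis in the bacteria, and a Gln thioester is not guaranteed to ligate well either.

I will therefore move the end point to one Gly and clone the other as a reserve. That should hold early losses to around a tenth or below. The evidence covers few settings and labs disagree, so a small culture comes first, induced for six hours at 25 °C.

From a gel run without thiols, I will calculate free intein over free intein plus fusion, dividing each signal by its molecular weight. Dropping to 18 °C is only my fallback, since it sacrifices expression.

For release I will use 200 mM MESNA in strong HEPES buffer, pH 7.4, for at least 12 hours at room temperature. Then I will examine the resin, look for the 124 Da addition, test ligation near 1 mM and check the product's function.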